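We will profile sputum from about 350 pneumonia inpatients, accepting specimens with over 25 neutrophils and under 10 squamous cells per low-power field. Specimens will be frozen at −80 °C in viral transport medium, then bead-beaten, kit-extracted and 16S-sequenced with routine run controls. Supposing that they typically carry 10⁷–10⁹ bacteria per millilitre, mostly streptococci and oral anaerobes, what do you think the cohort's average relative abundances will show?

The microscopy criteria select purulent specimens with limited saliva, and bead-beating helps recover Gram-positive organisms. Could DNA from reagents, transport medium or handling distort the averages? Such background typically amounts to roughly hundreds or thousands of genome equivalents per extraction, whereas 0.2 mL of this sputum supplies about two million to two hundred million bacteria. Even after tenfold dilution in medium, contaminants should contribute under about 1% of reads, usually far less, which cannot reorder the dominant taxa.

The cohort averages should therefore reflect the specimens' real contents, with Streptococcus predominating alongside oral anaerobes such as Prevotella, Veillonella and Fusobacterium, followed by a tail of less abundant genera.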